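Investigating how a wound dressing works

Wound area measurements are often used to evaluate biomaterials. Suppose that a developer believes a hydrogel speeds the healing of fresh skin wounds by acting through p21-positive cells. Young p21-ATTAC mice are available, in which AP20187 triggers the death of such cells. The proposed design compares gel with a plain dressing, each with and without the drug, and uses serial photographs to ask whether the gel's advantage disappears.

This design is informative only if ablation succeeds. Otherwise the advantage persists, and the gel is wrongly judged to work independently of the cells.

The chief precaution is to use homozygotes in all four groups. A single 2 mg/kg dose can be ineffective in heterozygotes, probably because one copy yields insufficient caspase. Identify breeders by genomic qPCR, choosing those with 2^(−ΔΔCt) near two relative to a known heterozygote, and mate them together.

Timing comes next. Injured skin begins making p21 from stockpiled mRNA after about 90 minutes, and the responding cells are most influential early. Inject shortly before wounding, normalize areas to day 0, and compare the gel's advantage with and without ablation across days 1–3. Drug-treated wild types reveal effects unrelated to ablation.

These recommendations have a narrow evidence base, and findings differ among laboratories. Investigators should therefore confirm killing under each dressing by staining p21 protein at 24 hours, counting dermal and epidermal cells separately. The early window cannot be assumed for chronic wounds or aged skin.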